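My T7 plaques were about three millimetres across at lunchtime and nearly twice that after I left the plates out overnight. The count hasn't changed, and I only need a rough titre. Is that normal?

Yes, that is normal for T7. Most phage plaques stop expanding as the lawn matures, but T7 keeps spreading on older lawns, even at room temperature, so doubling in width overnight is no surprise.

Your count is still good, since the number hasn't changed and you can still tell the plaques apart. Divide it by the volume plated in millilitres and multiply by the dilution factor. For example, 40 plaques from 0.1 ml of a millionfold dilution gives 4 x 10^8 PFU/ml. There is no need to repeat the plates for a rough titre.

Next time, count after about three to five hours at 37 degrees, or put the plates in the fridge once the plaques are visible. If overnight suits you better, leave them at room temperature and include a dilution giving only 20 to 50 plaques, so they have room to grow without merging.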